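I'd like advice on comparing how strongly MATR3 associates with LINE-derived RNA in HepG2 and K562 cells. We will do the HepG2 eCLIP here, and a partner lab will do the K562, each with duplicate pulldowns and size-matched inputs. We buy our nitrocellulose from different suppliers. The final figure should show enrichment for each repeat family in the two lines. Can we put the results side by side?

Very likely, once each lab has checked its own membrane. In both lines, certain nitrocellulose products show labelled RNA from pulldowns that were never crosslinked, at around a tenth of the usual UV signal. Your blots could thus look different for reasons unrelated to MATR3 biology, and the product with less contaminating RNA could be the one with more background.

Have each site immunoprecipitate from 20 million cells with UV and 20 million without. Ligate 500 pmol of pCp-biotin per sample instead of the RNA adapter, then run, transfer and compare chemiluminescence in the excision zone.

If either control exceeds about a fifth of its crosslinked partner, treat that as a loose prompt to make libraries from that same cell line on a lower-background product too. Look for enrichments and significant peaks as concordant as your duplicates.

Express every repeat family as enrichment over its own input, since these values generally agree well between higher- and lower-background membranes. With faint controls or concordant profiles, keep both datasets and draw the figure.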